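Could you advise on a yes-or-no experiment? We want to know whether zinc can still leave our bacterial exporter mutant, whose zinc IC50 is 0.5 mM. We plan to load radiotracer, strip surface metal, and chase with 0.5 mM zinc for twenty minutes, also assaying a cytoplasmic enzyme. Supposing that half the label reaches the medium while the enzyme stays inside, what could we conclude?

Most people would ask about burst cells, but retention of the enzyme would answer them.

More interesting is that your measuring solution is biologically active, and such solutions can change the very process they reveal. Yours supplies enough zinc to halve growth. At that level a chase can overload cells and slow label loss, probably through inhibition or dilution of the internal tracer. A rate measured this way could well be too low, and a negative result would be ambiguous.

Your question, though, is only whether a way out exists. The chase is a substantial dose, but slowing the tracer's departure cannot carry it out of cells that have no exit. Run the experiment at 0.5 mM as planned. If the label appears outside, conclude that zinc can leave the intact mutant under these conditions.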